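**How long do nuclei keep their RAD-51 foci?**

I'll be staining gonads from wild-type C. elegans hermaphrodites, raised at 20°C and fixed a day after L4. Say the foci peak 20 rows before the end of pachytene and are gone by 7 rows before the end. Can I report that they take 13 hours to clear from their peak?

**Best answer:** That stretch takes about half as long again. Nuclei slow from roughly 1.2 rows per hour leaving the transition zone to 0.8 from mid-pachytene and 0.57 near its end, so an hour per row undercounts here.

If possible, confirm the pace in your conditions by photoconverting rows 19–21 before pachytene's end in at least five Dendra2::H2B gonads. Look for about eight rows of movement in 10 hours, and measure your own mid and late rates if it differs.

Start with the mid-to-late average, 0.68 rows per hour, and report 13 ÷ 0.68, or about 19 hours.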